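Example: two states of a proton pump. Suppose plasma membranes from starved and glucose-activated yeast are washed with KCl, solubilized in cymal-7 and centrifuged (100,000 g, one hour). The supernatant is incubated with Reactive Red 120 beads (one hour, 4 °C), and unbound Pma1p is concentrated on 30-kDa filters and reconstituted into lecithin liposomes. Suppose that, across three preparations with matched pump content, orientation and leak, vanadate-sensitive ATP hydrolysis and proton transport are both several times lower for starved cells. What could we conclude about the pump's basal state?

With pump content, orientation and leak matched, the lower rates reflect less activity per pump. The question is whether this belongs to Pma1p or to something travelling with it.

Acetylated tubulin is a candidate inhibitor, and neither collecting an unbound fraction nor concentrating on a 30-kDa filter would necessarily remove it. However, a fourfold reduction by binding would require at least three quarters of the pumps to be inhibited. Tubulin would have to remain in roughly comparable molar amounts through salt washing, detergent extraction and reconstitution. That is unlikely for a peripheral partner, and it would give a conspicuous band near 50–55 kDa on a stained gel. Trace contamination could not explain the result.

Selective damage to the starved preparation is also possible, but it would have to inactivate most of the enzyme three times under handling that spares the activated form. The known regulation by C-terminal phosphorylation is a much simpler explanation.

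The reasonable conclusion is that the basal state survives purification and reconstitution, and is most likely an intrinsic, autoinhibited state of Pma1p that needs no separate inhibitory protein. A gel or tubulin blot would confirm the latter point. This leaves room for additional regulators in living cells, and any claim about altered coupling would require comparing the ratios of transport to hydrolysis.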